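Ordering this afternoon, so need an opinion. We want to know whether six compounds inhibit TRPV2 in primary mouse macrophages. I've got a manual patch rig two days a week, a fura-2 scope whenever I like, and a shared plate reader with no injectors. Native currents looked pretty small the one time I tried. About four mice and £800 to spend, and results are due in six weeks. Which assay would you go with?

I'd go with fura-2 imaging. Small currents and twelve rig days make patching six compounds a gamble, and a reader without injectors will miss the early response. Save the rig for confirming your best one or two hits.

Order fura-2 AM, Pluronic F-127, cannabidiol as the agonist, tranilast as a reference inhibitor and ionomycin, borrowing what you can. Add M-CSF if bone marrow-derived macrophages suit your question, since one mouse gives dozens of coverslips in a week and spare marrow freezes well. Small packs should roughly fit £800, but check prices and any cannabidiol paperwork today. If it will be delayed, 100 to 250 µM 2-APB activates mouse TRPV2, though it also affects store-operated entry.

Load with 2 µM fura-2 AM for 30 to 40 minutes at room temperature, then wash and rest for 20 minutes. Leave out probenecid, which is in many loading kits and activates TRPV2. Try 3 to 30 µM cannabidiol and choose a reliable submaximal dose. Record a baseline, add compound or matched DMSO for five minutes, then agonist, and finish with ionomycin. Use one condition per coverslip, starting at 10 µM with three coverslips per compound per mouse, and check each compound for fluorescence at 340 and 380 nm excitation.

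Spend the first two weeks and one mouse showing that the response needs external calcium and falls with about 100 µM tranilast, whose UV absorbance can distort the ratio. Screen the other three mice in weeks three and four, treating the mouse as your replicate. Use the last fortnight for concentration-response curves and patching, and test hits against an ATP response to catch general suppression of calcium signalling. Neither cannabidiol nor tranilast is selective, so imaging alone gives you only candidate TRPV2 inhibitors.

If the native response is still unreliable after week two, screen in HEK293 cells transfected with mouse TRPV2, with untransfected controls, and keep the remaining mice for the hits.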